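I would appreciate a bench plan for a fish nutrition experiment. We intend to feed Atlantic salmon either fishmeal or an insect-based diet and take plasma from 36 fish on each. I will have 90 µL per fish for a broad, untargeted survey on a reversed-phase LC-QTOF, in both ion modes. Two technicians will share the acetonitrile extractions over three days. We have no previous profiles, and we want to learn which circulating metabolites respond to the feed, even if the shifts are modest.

The most useful change you can make is to bring the plasma to 1% formic acid before precipitating it. In plasma generally, this increases average intensity in both ion modes and reduces scatter between extractions, with most of that reduction in positive mode. I would apply it to your salmon. Going straight to acetonitrile would give you a slightly longer peak list, but the peaks would be weaker and more variable, which works against finding modest feed effects.

Start by taking 20 µL from each fish to make a pool for quality controls. Spread both diets evenly across the days and the technicians, and make one stock of 10% (v/v) formic acid in water for them to share.

For each extraction, measure out 50 µL of plasma, add 5.6 µL of the stock and mix well. Do the same with aliquots of the pool and with water blanks on each day. Have both technicians use a timer and the same interval between acid and solvent, so that no tube sits in acid longer than another.

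Next, add four volumes of cold acetonitrile and vortex. Leave the tubes chilling for 30 minutes, and spin them at 16,000 × g for 15 minutes at 4 °C. Draw off the supernatants and run them in randomized order, with pooled controls spaced through the sequence.

Explain to both technicians that the dose and the order are fixed. The gain appears at 1% and grows no further up to 5%. Acidifying the supernatants at the end of the day is no substitute, as it gives only part of the improvement in repeatability and no extra signal. Nor can one person use acid while the other omits it, since that would build a preparation difference into your biological comparison.

Give them a single written protocol with the acid ahead of the acetonitrile, and have them follow it for all 72 fish and every control and blank.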